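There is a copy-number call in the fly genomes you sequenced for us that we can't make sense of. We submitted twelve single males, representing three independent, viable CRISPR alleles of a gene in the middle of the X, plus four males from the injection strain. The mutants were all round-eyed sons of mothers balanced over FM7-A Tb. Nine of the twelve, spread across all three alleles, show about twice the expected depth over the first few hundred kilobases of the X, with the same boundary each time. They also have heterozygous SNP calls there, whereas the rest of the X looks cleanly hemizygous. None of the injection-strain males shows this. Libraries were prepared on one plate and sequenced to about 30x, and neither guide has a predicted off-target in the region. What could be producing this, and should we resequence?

This is almost certainly a real duplication inherited from the balancer stock. FM7-A Tb is an X;4 translocation, with its X tip (roughly 25 to 30 genes) and rDNA on an unmarked fourth chromosome, so round-eyed sons can inherit that piece alongside their complete X. Mothers can carry one or two copies, so nine of twelve is unsurprising. That explains the doubled depth, heterozygous SNPs and shared boundary, which CRISPR damage or plate contamination would not.

I wouldn't resequence. Instead:

1. Check that the boundary matches the balancer's scute-8 breakpoint in band 1B. Split reads and discordant mates there should lead into X heterochromatin rather than chromosome 4, although repeats may hide the junction.
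2. Test balancer males by PCR and Sanger sequencing for the extra SNP alleles, which they should carry.
3. Outcross, rebalance over another FM7, such as FM7c, and keep lines lacking those SNP alleles in round-eyed sons. Test several sons per line, since that fourth can persist unnoticed.

Meanwhile, check that your phenotypes hold in males without the duplication.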